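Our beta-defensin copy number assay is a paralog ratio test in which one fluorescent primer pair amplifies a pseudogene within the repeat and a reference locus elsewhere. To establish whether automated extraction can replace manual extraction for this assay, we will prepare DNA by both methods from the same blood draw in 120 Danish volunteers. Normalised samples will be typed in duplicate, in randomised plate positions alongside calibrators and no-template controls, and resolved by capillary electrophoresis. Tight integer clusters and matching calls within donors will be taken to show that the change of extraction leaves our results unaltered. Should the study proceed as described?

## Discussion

The assay has to resolve fairly small differences. Beta-defensin copy number in Europeans is mostly between two and seven, with four the commonest. At four copies, a ratio shift of about 12% reaches the rounding boundary, and at six about 8% does. Extraction could plausibly cause such a shift if fragmentation, salts or incomplete denaturation affected the two loci differently. Sharing one primer pair and having similar product lengths reduces that risk without abolishing it.

The issue is then whether such a bias could pass the proposed test. A proportional shift of 10% would move four copies to 4.4 and six to 6.6, displacing the clusters from integers and changing calls in the higher copy donors. Tight clusters alone might mislead, but integer positions together with agreement within donors would be hard to obtain falsely. Common calibrators preserve any difference between methods, while randomised positions and normalised input keep plate effects and concentration from masquerading as one.

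A primer site variant or an unusual reference copy number could give a wrong absolute call, but would affect both extracts from that donor alike. It would therefore not undermine a claim that results are unchanged. Using the same blood draw likewise removes differences between donors and collections.

Finally, 120 pairs in duplicate give ample precision for a systematic shift. Even with 10% scatter in the paired differences, the mean would have a standard error near 1%. Complete agreement would put the discordance rate below about 2.5% with 95% confidence. Very high copy numbers will be sparse, but that reflects the population being typed.

The study should proceed as described, and meeting its criteria would give good confidence that automated extraction can replace manual extraction for this assay.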